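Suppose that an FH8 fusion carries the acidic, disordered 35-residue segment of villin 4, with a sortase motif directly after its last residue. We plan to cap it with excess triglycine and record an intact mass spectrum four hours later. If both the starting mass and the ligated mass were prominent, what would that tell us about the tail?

Each ligation moves one molecule between peaks, so conversion is approximately product signal divided by both signals combined. Two prominent peaks therefore mean incomplete reaction. They don't establish folding, since this junction reacts slowly despite its disorder, probably because of its acidity.

If the junction limits the rate, changing it should help, and it does. With SrtA7M and 200-fold triglycine at room temperature, one glycine before the motif gives over 90% within four hours. Two repeats of four glycines plus serine give completion within 30 minutes. Insert a spacer and run both constructs together.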